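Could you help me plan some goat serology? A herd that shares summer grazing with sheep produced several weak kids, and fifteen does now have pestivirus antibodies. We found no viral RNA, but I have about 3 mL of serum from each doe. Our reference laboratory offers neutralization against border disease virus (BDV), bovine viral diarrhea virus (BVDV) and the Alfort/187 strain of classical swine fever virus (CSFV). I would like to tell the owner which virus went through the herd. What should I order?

A titer against one strain does not tell you how a serum treats the rest of that species. In sheep, antibodies to a CSFV-related ovine pestivirus can neutralize genotype 2 CSFV tens of times better than genotype 1, with BDV falling between them. Alfort/187 belongs to genotype 1. If your goats respond similarly, the standard package could return a convincing but wrong answer of BDV.

1. Order genotype 2 CSFV with the first submission, alongside Alfort/187. Ask for two strains, such as Diepholz and Catalonia01, because a serum can differ severalfold between them. Another genotype 1 strain will not close the gap.
2. Complete the order with BVDV-1, BVDV-2, a local BDV and a second BDV. Add the ovine pestivirus if the laboratory can get it.
3. Have everything titrated together to endpoint, allowing for titers in the tens of thousands.
4. For each doe, record the highest reciprocal titer in each species. Do not average the CSFV genotypes.
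5. Divide the top species' value by the next. A ratio of four or more identifies the closest panel member, provided the does agree.
6. Tell the owner it was probably BDV only if BDV beats genotype 2 as well. If genotype 2 is at least four times both BDV and BVDV, suspect a CSFV-related virus, however low Alfort/187 reads. This does not prove swine fever, but the veterinary authority must exclude it.

A CSFV E2 blocking ELISA can add support, although it cannot distinguish CSFV from its ovine relative.

This plan draws on limited evidence from recently infected sheep, and its specificity is unknown. Goats, older infections and mixed exposures may differ. Check the answer at the next kidding by seeking RNA in placentas, fetuses or weak kids. Sequence anything you find, since CSFV PCR targeting the 5′ untranslated region can cross-react too.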